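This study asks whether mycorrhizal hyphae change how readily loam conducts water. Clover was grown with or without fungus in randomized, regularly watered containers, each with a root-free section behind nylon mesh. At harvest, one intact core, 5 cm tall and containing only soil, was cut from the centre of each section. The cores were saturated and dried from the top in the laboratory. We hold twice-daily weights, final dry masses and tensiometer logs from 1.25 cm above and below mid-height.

We will compare the treatments directly. Mesh distorts such comparisons when the outcome depends on water crossing it, because drying loam can lose contact with the fabric and hyphae may bridge the break. That situation requires fungus-free baselines with and without mesh. Our measurements come from cores containing only soil, so no fabric lies in the flow path and there is no barrier to calibrate.

1. We will calculate bulk density from dry mass and core volume, and volumetric water content at every weighing. Readings taken after a tensiometer exceeds its working range will be excluded.
2. We will pair each water content with the mean of the two matric heads to obtain a retention curve for every core.
3. For each interval, we will calculate K = q/(Δh/Δz − 1). The flux q is half the volume evaporated per unit area and time, Δh is the lower head minus the upper in centimetres, and Δz is 2.5 cm. Early intervals in which the denominator cannot be distinguished from sensor noise will be omitted.
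4. We will interpolate log conductivity at common water contents and at common potentials, staying within the range that both treatments cover. Both comparisons matter most to the interpretation. If the fungus shifts retention, conductivity can differ at equal water content while remaining unchanged at equal potential.
5. At each comparison point, we will subtract the control mean from the colonized mean and back-transform it to a conductivity ratio with a 95% confidence interval. The container is the replicate, and repeated readings from one core will not count as independent observations.
6. We will present retention curves and bulk densities beside these ratios, so readers can see which other properties changed.

The result will be reported as the effect of inoculation on this loam's hydraulic properties over the measured range. It will not by itself quantify plant uptake or establish what happens with other soils and fungi.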